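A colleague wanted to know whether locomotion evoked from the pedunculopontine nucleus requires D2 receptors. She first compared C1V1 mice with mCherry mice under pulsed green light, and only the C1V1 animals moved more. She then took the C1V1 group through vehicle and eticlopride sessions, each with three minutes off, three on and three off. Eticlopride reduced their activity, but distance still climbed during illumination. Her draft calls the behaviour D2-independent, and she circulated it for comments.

The conclusion needs mCherry mice given eticlopride and the same light. A drug can alter how an animal responds to light delivery, so their earlier lack of response does not transfer to the drugged state. Any such response would be counted as surviving stimulation, and could make a complete block look like resistance. The off periods cannot expose it, because it appears only with the light.

The revision should proceed as follows.

1. Test C1V1 and mCherry mice under both vehicle and eticlopride. Keep the off, on, off schedule and match power and previous exposure, remembering that the C1V1 mice have now had extra sessions. Each mouse can receive both injections, counterbalanced and separated by a washout.

2. Calculate Δ for every session as light-on minus baseline distance per minute. Avoid percentages, which balloon when the baseline is suppressed.

3. Look at the mCherry mice first, comparing Δ between treatments. Averaging their treatments together could conceal a response confined to the drug.

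4. For each treatment, calculate S = mean Δ(C1V1) − mean Δ(mCherry), with a confidence interval. Test attenuation with S(eticlopride) − S(vehicle), the group × drug × phase interaction. Choose group sizes for this contrast beforehand, using pilot variability.

5. Say that the effect survives only if S(eticlopride) is reliably positive. If both groups rise and the interval is wide, receptor dependence is unresolved.

She should also shield the fibre connections and consider drugged sessions with the laser off to detect drift. Shielding is an untested precaution, and the idea that flashes rouse drowsy mice is unproven. Evidence for the artefact is confined to raclopride at one dose in one setup, so her own controls must establish its size here.

Her drug-free comparison stands. For now, the draft should say that locomotion rose under eticlopride and that a nonspecific response to light cannot be excluded.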